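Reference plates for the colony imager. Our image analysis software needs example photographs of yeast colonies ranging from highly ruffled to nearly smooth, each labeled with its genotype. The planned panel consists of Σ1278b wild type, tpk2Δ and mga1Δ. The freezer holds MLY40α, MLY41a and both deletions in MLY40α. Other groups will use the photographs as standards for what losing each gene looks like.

1. Sequence RIM15 in every stock first. MLY40α carries 1216G>T, a premature stop that removes the kinase domain, whereas MLY41a is intact. Inspection will miss it because the allele alone hardly alters ruffling.
2. Relabel the existing knockouts as double mutants. Defective RIM15 turns the slight effects of tpk2Δ and mga1Δ into large ones, so even photographs paired with MLY40α would exaggerate each gene's role.
3. Build the single-deletion standards in verified MLY41a. This step matters most, because it makes the labels true. For MATα standards, repair the allele or cross it out, then resequence.
4. Give each mating type its own haploid wild-type reference. In this lineage, MATα independently lowers complexity a little, and diploids are largely smooth.
5. Grow several isolates of each genotype in one batch on yeast extract and peptone agar containing 0.5% glucose. Photograph on day six and grade coded images, so that medium, age and expectation cannot bias the standards.
6. Restore RIM15 in the old knockouts. A return to the mild phenotype confirms why they looked smoother.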